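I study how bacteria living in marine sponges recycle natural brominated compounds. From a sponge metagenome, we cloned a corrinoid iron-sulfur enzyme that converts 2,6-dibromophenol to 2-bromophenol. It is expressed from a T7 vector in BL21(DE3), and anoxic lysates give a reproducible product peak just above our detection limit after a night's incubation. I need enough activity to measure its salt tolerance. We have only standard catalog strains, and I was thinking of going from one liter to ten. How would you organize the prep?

Your product peak reports only enzyme that holds cobalamin and both [4Fe-4S] clusters, so ten liters may mostly buy you more inactive protein. I would change the system before the volume.

Reclone under trc and transform DH5α, which can be considerably more productive than BL21(DE3) even on its own B12 transport. Cotransform pRSFDuet carrying btuCEDFB. It looks useless in a strain without T7 polymerase, yet it can give about twice the loading and activity, possibly through background transcription from its many copies.

Use aerated rich medium, supplying 1 µM hydroxocobalamin at OD600 0.4–0.6. When the culture reaches 0.8–1.0, cool it, flush with nitrogen, and add iron, cysteine and 1 mM IPTG. Leave it overnight at 15 °C and handle it anoxically thereafter.

This advice has a slim basis and may not transfer to your enzyme. Run small cultures first, including BL21(DE3) with the same plasmids and DH5α with an empty helper. Compare bromophenol formed per gram of cells, using titanium(III) citrate and methyl viologen. Scale up the best, measure cobalt per purified enzyme, and use that single batch for the whole salt series.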